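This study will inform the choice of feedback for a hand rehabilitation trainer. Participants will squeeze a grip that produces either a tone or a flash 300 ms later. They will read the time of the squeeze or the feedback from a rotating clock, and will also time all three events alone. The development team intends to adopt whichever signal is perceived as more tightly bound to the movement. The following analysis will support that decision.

We will not rank signals on mean shifts alone. Answering about the wrong event moves both means inward by roughly the error rate times the delay, or 15 ms each for 5% errors here. The more confusing signal could therefore win. Each participant's trials will be modeled separately for each signal.

1. Reports will be timed from the squeeze. Those near the other event will stay, because trimming can miss errors and discard intermittent binding.

2. Baseline mean errors and variances will fix A ~ Normal(bA, vA) and O ~ Normal(300 + bO, vO). Their densities, fA and fO, constitute the null model.

3. The false-report model will assign (1 − p)fA + p·fO to squeeze judgments and (1 − p)fO + p·fA to feedback judgments, with one p.

4. Causal-inference likelihoods will be approximated from about 100,000 simulated pairs, with prior c free. We will calculate D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. We will set s = 10 ms, T = 250 ms and, having one delay, μ = 0. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching selects them over the raw signals with probability q, while model averaging blends the two with weights q and 1 − q.

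5. Maximum-likelihood fits will be compared by AIC, with gaps below about 2.5 declared ties. Error rates for this device are unknown, so before recruitment we will check parameter and model recovery across plausible rates, using our delay and trial counts.

6. We will tabulate p and each model's number of best-fitted participants, since a minority can dominate a pooled fit. The tone-flash contrast will be reported with and without anyone favoring false reports for either signal.

We will recommend a signal on perceptual grounds only if its advantage survives this exclusion and causal inference describes its reports better than the alternatives. Otherwise, we will call the comparison unresolved, without claiming that binding is absent.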